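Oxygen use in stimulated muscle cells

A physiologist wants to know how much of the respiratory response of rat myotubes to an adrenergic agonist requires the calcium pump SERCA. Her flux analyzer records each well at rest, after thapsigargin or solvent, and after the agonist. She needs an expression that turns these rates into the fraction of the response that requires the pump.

Let resting respiration be B. The drug shifts it by s, giving D = B + s, and stimulation brings it to P. Therefore:

P − D = (P − B) − s.

A positive s shrinks this increment even when the peak is untouched. Subtracting drug-only wells removes the same s. To avoid counting it as inhibition, reference group means to B:

Sensitive fraction = 1 − (P − B)drug / (P − B)solvent.

Dependence requires P − B to fall without toxicity. The shift occurs in adipocytes, but its size in muscle must be measured.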